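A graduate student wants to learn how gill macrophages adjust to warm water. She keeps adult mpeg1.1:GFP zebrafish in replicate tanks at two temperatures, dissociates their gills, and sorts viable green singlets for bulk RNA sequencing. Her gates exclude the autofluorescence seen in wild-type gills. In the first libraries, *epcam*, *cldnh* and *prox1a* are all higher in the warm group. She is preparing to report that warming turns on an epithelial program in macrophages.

**Question 1. Does her conclusion follow?**

It does not. All three genes mark metaphocytes, which express *mpeg1.1* themselves and so pass her gates. Even five-day larvae yield GFP-positive metaphocytes, dendritic-like cells, NK-like cells and neutrophils, and adults add some B cells. A library reports (1 − f)M + fC, with f the contaminants' RNA share, M macrophage expression and C contaminant expression. If C is fifty times M, raising f from 0.1 to 0.2 nearly doubles the signal with no change inside any cell.

**Question 2. How should she collect the cells instead?**

She needs a second sign of identity, such as a red *mfap4* reporter, ideally with neutrophils in a third color. An activation reporter such as *irg1/acod1* would miss many macrophages. She should dissociate in cold trypsin on ice, keeping 1 µM actinomycin D in the digest and washes to restrain new transcription. After running nontransgenic, single-color and fluorescence-minus-one controls, she should gate live, non-autofluorescent singlets, reject labeled neutrophils, and keep cells that are both green and red.

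**Question 3. How will she know that it worked?**

The combination is unproven in her material, so she must pilot it. She should compare double-positive, GFP-only and total green cells by qPCR for the metaphocyte genes and for markers of dendritic-like cells (*flt3, spock3, hepacam2*), NK-like cells (*eomesa, gata3*), neutrophils (*mpx, lyz*), B cells (*cd79a*) and an unidentified larval population (*rbp4, sparc, col1a2*). These should drop in double positives, although dendritic-like cells may share the red reporter and deserve particular scrutiny.

Next she should count leftover contaminants by single-cell sequencing or in situ hybridization, look for macrophages lost to the GFP-only fraction, and fix her gates. Finished libraries need checking for markers that rise as a group. Should no reporter validate, she can sequence single cells and sum macrophage counts per tank, or label her libraries as mpeg1.1-positive cells.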